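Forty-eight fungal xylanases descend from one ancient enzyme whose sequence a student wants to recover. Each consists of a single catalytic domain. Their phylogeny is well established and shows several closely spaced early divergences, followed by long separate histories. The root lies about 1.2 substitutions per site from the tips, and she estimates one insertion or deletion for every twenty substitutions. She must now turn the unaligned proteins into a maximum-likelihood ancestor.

Most people would first give the established tree to a phylogeny-aware aligner such as PAGAN. To see what is needed, follow how the data arose.

Long terminal branches accumulate independent indels and erase similarity, while short internal branches leave little shared history to exploit. The aligner must therefore guess. It can merge unrelated residues or separate homologous ones.

Reconstruction then decides which columns existed at the root. A wrongly merged column supplies at most one residue, whereas one true position split across k columns can supply up to k − 1 extras. This probably explains why overalignment is better tolerated and ancestors usually come out too long.

Aligners must therefore be judged by their ancestors. Here deduction gives way to limited simulation evidence: MAFFT L-INS-i and E-INS-i tend to give the best roots, and correct guide trees help PRANK but, for unknown reasons, harm PAGAN and Clustal Omega roots.

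She should run L-INS-i and tree-guided PRANK, reconstruct both untrimmed on her phylogeny, and flag disagreements. To check, she can simulate on that phylogeny and score each root as 1 − (extra residues + missing residues + mismatches) / pairwise alignment length.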